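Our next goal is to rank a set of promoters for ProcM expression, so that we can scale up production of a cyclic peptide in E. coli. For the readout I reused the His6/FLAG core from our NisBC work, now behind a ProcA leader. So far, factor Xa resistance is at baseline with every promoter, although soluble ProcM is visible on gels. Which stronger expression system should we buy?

Buy nothing until you have tried the reporter with HA replacing FLAG. You can rank promoters only with a peptide that ProcM will modify, and that peptide includes its tags. ProcM may fail on a core bearing the strongly charged FLAG even when NisBC cyclizes it readily, which would flatten your whole ranking. HA carries less charge and can rescue the reaction, though this is not established for every core. Compare both tags under one promoter, with and without ProcM. If HA lifts resistance above background, rerun your existing promoters with that reporter.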